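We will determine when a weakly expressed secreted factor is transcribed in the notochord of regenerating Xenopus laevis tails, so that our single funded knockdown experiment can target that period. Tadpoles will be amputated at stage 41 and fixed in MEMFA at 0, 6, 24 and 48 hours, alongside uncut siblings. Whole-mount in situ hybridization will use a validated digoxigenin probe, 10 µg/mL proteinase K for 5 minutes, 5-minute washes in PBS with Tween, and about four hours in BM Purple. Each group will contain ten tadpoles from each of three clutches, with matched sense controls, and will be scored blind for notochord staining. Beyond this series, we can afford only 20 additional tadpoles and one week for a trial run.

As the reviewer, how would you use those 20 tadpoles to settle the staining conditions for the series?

By stage 41 the notochord is wrapped in a dense collagenous sheath and flanked by muscle, and five minutes of proteinase K may not let probe and antibody through. Amputation opens that sheath, and the regenerating bud is probably more permeable than the stump. Staining could therefore follow access as much as transcription, giving a convincing time course that sends the knockdown to the wrong period.

The probe is validated, so its identity is not my concern, and three clutches with blind scoring deal adequately with biological variation and observer bias. Sense controls will expose background, but they are equally blank whether or not reagents reach the tissue. Four hours of development may also be too short for a weak transcript, although that can be tested without extra animals by watching the same tails for longer. I think poor access is the most serious risk, though I cannot be sure it will occur. The target probe alone cannot settle it, because a blank tail might simply not be expressing the gene.

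I would amputate all 20 tadpoles and fix them at 48 hours, so that each offers both mature, sheathed notochord and new tissue. Give ten the written protocol and ten a stronger treatment, with about 25 minutes of proteinase K and several hour-long washes after the antibody to clear trapped reagent. In each group, use four for the target, two for its sense control and four for a known notochord transcript, such as shh, scoring the notochord separately from the floor plate. Photograph them at four hours, overnight and on the following day, which should just fit within the week. As a precaution, cut across the stained tails to confirm that the colour lies inside the notochord.

Adopt the gentler of the treatments that stains the marker in the stump well away from the wound while preserving the bud, and use the longest development that leaves the sense controls clean. If neither treatment reaches the mature notochord, run the series on sections.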